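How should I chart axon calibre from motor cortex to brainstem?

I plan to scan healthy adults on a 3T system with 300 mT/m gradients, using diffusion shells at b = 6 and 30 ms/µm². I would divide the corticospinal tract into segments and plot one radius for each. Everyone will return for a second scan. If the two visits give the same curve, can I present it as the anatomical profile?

Best answer: No. In this tract, spherical-mean and spherical-variance radii both repeat well, yet the first typically runs about 10% higher and their profiles barely agree. The single-cylinder model says they should match.

Switching to variance guarantees nothing. In simulations it cancels somas, but astrocytes and oligodendrocytes inflate both estimates.

Calculate both in coherent, low-noise segments, then compare them using paired tests and Lin's concordance. If a gap survives plausible diffusivities and your code recovers synthetic cylinders, plot both curves as effective MR radii and leave the cause unnamed.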